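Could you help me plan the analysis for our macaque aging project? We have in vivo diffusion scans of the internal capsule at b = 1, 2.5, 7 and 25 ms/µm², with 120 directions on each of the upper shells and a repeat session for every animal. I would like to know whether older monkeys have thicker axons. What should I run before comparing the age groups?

Most people would fit the spherical mean (SM) and confirm repeatability, but a biased radius repeats too. Also fit the spherical variance (SV), the normalized second-order harmonic norm.

Average within coherent segments. For your upper shells, take y = √b·SM or b^(3/2)·SV/(2bD∥ − 3), then r⁴ = ln(y₇/y₂₅)/(κ₂₅ − κ₇), where κ = 7γ²G²δ/(48D₀).

Axons alone should give matching answers. If noise and plausible diffusivities cannot explain an offset, publish both as effective radii. Glia are one unproven candidate: their somas drop out of SV, yet their processes can lift both values, typically SM further.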